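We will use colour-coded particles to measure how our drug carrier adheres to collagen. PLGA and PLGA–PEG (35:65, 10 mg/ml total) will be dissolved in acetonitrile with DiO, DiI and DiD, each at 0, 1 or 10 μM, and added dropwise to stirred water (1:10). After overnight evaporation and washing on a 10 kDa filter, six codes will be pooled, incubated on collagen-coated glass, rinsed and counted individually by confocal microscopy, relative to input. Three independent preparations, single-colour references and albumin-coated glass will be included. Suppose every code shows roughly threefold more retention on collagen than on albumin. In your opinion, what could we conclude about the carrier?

When the acetonitrile solution enters water, the polymers precipitate into particles with a PLGA-rich core and a PEG-rich surface. DiO, DiI and DiD are very hydrophobic and mostly stay with the polymer, giving each batch a colour and brightness signature. Pooling lets all six codes meet the same surface and the same rinse. Counting individual particles relative to input then gives retention for each code, corrected for its starting abundance.

The main question is whether the labels create the adhesion they are meant to report, since these dyes are cationic and could alter the surface. At 10 μM, each contributes roughly 0.01 mg/ml against 10 mg/ml polymer, so even all three together make up only about 0.3% of the mass. More decisively, the codes differ in dye identity or loading, with tenfold steps between the labelled levels. If dye drove the collagen preference, the ratio should vary with the code, yet all six give about the same value. Unequal detection of dim and bright codes is also a poor explanation, because each code is compared with itself on the two surfaces. Some misassignment between codes would not create a preference in the pool as a whole, and the single-colour references help with that assignment.

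I would conclude that this PLGA/PLGA–PEG carrier is retained about three times as well on collagen as on albumin under these incubation and rinsing conditions, and that the colour coding does not appreciably change that preference over the range tested. The codes can therefore serve as interchangeable labels in this assay. Report the collagen-to-albumin ratio for each code together with the fraction of input retained, and calculate uncertainty from the three independent preparations, since these are the true replicates of the formulation.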